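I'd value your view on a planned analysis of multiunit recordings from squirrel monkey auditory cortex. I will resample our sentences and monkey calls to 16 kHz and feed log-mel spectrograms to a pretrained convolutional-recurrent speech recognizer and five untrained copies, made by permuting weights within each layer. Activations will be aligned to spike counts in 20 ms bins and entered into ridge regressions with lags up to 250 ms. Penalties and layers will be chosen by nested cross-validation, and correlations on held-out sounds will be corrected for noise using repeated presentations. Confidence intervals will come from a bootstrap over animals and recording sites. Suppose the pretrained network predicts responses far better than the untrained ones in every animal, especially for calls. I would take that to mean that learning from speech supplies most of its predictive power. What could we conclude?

The meaning of that gap depends on what permutation destroys. It preserves each layer's weight distribution, but it also separates weights from their matching biases and normalization statistics, and rearranges the recurrent connections. Trained weights can be large because their arrangement keeps activity controlled. Once shuffled, they may saturate gates or produce unstable dynamics that lose track of the sound. The copies could then predict poorly because they discard acoustic information that an ordinary untrained network would retain.

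This matters because much of the auditory cortical response in 20 ms bins follows onsets, envelope and spectral energy, all available in the spectrogram without learning. As a rough illustration, if the pretrained network explained 50% of the explainable variance and the shuffled copies 10%, learning would seem to supply most of it. If the spectrogram alone explained 40%, that reading would collapse. Consistency across animals would not help, since all are compared against the same copies. A larger gap for calls could simply reflect strong locking to their acoustic modulation.

Other concerns carry less weight. Resampling removes frequencies above 8 kHz, which squirrel monkeys hear and use in calls, but all the networks receive the same restricted input, so this mainly limits absolute performance. Nested validation protects layer selection, and a shared noise correction should not manufacture a difference between models.

As it stands, you could conclude that the trained arrangement of weights predicts better than a shuffled one, but I am fairly sure that crediting most of the prediction to speech learning risks overstatement. I would make two changes. First, fit the log-mel spectrogram directly through the same lagged ridge pipeline. Second, add conventionally initialized untrained networks, with normalization calibrated on your training sounds and activations confirmed to be stable and responsive. Your reading would be supported only if the gain over the stronger baseline accounts for most of the pretrained network's explained variance.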